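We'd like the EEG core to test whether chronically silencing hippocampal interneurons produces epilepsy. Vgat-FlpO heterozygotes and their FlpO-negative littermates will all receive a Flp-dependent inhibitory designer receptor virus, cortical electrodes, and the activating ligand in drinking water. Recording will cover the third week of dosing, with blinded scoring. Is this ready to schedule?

Ligand side effects are the usual objection, but both groups drink it. However, only one group carries the engineered allele, and whatever travels unnoticed with a stock will pass for a treatment effect. Fission yeast stocks, for instance, can pick up an antidote gene that makes a spore-killing gene seem inactive. Here, an inherited susceptibility would make silencing seem to cause epilepsy.

Injected, implanted Vgat-FlpO heterozygotes can seize with no further manipulation, possibly through impaired inhibition, though evidence is confined to one colony. Your negative littermates can't separate that from silencing.

Please randomize receptor-expressing carriers to ligand or vehicle, and add reporter-only carriers on ligand. Book two weeks' recovery, at least one week of baseline video-EEG, and four weeks' recording from the first dose. We'll then compare changes in seizure frequency among the carrier groups.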